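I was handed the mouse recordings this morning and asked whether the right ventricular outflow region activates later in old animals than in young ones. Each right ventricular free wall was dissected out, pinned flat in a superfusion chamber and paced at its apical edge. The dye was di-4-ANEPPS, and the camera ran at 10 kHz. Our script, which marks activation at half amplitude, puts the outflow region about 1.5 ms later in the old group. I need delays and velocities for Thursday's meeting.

A small right ventricular lag makes me ask what else the camera could be seeing. In an intact mouse heart, the septum lies behind that thin wall and probably contributes fluorescence. If it activates later, the upstroke gains a slow second phase, the total amplitude grows, and the halfway crossing slips by an amount similar to this lag.

These walls were dissected out and pinned flat, though. There is no septum beneath them to supply a second signal. The dye and frame rate are also fast enough to resolve the rise, so I will keep the half-amplitude times and run the script as it stands.

After the usual check of trace quality, I will measure arrival at the outflow region over matched distances from the pacing electrode. I will fit local velocities, leaving out pixels next to the stimulus and the cut edges. Then I will average beats within each preparation and compare the age groups with one value per mouse. If the lag holds up against the variation between animals, I will report it as later activation.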